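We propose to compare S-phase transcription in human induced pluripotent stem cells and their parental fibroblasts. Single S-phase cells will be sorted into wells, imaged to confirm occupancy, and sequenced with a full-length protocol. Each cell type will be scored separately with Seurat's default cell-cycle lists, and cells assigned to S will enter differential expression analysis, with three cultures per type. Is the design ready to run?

Review: Doublets are the customary objection to a cell-cycle sort, but imaging each well deals with them.

My concern is that one externally derived signature is expected to select equivalent subsets from two unlike populations. If it recognises them unequally, it sends different portions of each to its default category, and the selection itself creates differences.

The signature here comes from human tumors, with G1 assigned whenever neither score is positive. In S-phase mouse embryonic stem cells grown in 2i/LIF, false G1 calls form the majority, far exceeding the quarter implied by zero-centered scores. The few S labels go to early S and the G2/M labels to late S. Marker mismatch is the probable reason, but whether species or cell type matters is unresolved, so being human does not clear your cells. Late S can be called G2/M in human epithelial cells too. I suspect you could compare different stretches of S-phase and credit the difference to pluripotency.

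Before the full run, sequence DNA and RNA from the same cells of each type, with G1 controls. Use about four million DNA reads per cell to calculate the percentage of bins replicated, excluding X, abnormal chromosomes and blacklisted regions. Plotting Seurat's labels against it should reveal any biased selection. Because progression markers transfer poorly, derive a separate set for each type from cells that are 10–90% replicated, and compare expression at matched stages of replication.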